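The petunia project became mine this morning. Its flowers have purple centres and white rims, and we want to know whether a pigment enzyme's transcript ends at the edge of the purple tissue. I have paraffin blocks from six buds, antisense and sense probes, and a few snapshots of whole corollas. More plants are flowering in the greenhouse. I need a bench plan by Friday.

My first task is to look at an unstained section with its paraffin still on. I might expect dehydration to have removed the purple, but in snapdragon, pigment can persist until dewaxing. That is a qualitative observation in another species, so I need to try our own blocks.

If the purple sits in the epidermis, the rim is clear and adjacent sections agree, each section can supply its own colour map. That would spare me guessing where a shrunken slice belongs on a flared corolla.

The essential booking is therefore a camera session before dewaxing. I'll take brightfield overviews and close-ups of every section at constant settings, log their orientation and review the files while I can still repeat them. Once the signal develops, I'll revisit those fields, overlay them using distinctive cells and count the cells between separately traced colour and transcript edges. Gaps smaller than the mismatch at other landmarks won't count. Sense slides and fresh petals will help me check for residual or displaced pigment.

If the trial is blank or smeared, I'll photograph fresh petals with traceable veins and embed those.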